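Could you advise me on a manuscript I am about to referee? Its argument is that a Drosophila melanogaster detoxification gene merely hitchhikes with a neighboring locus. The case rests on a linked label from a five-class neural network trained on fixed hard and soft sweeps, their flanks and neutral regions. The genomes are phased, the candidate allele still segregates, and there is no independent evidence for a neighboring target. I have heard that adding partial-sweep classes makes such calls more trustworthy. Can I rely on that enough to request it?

Most referees would first ask how confidently the network assigns the linked label. A high score cannot settle this, since the network has no category for an unfinished sweep at the gene itself. In simulated Anopheles populations, that kind of training sends most centered partial hard sweeps into the linked classes, with only a few called soft.

In that setting, the extra classes can lift detection from around a fifth to around four fifths, with similar accuracy on the original classes. The benefit persists across varied single-population histories. However, laboratories do not all get the same outcome, and the authors need to demonstrate it for their flies and their network. I would request four things.

1. They should run the existing model on a few hundred centered hard sweeps at each final frequency of 0.3, 0.6 and 0.9, plus the candidate's own frequency. These should follow the fly population's history and be accompanied by completed sweeps and neutral windows. This matters most, because it shows how often a true target would be dismissed as a hitchhiker.
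2. If errors are frequent, they should add partial hard, partial soft and a linked class for each, using 2,000 simulations per class with their own masks and mispolarization rate. Partial sweeps should end between 0.20 and 0.99, and soft sweeps should start at no more than 0.20.
3. They should place sweeps in the middle of 11 subwindows, or in a random flanking one for linked classes. Inputs should include iHS and SAFE summaries, with each statistic normalized across subwindows and related ones side by side.
4. They should reclassify the gene once held-out simulations show better detection with little added error on neutral windows or the other original classes. They should also report localization, which remains poorer for partial hard sweeps than for completed ones.

Recommend revision, and make the hitchhiking claim conditional on those results.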